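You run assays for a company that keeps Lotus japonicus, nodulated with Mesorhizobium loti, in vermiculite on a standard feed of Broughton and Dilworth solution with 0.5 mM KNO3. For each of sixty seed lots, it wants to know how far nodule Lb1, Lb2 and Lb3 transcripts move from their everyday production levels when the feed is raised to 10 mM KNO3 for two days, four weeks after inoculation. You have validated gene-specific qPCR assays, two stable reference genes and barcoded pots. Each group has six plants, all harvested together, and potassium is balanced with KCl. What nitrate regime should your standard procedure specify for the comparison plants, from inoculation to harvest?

The assay yields a ratio of normalized transcript abundance between two groups of plants. The company wants to read that ratio as movement away from everyday production, which holds only if the comparison plants represent production. Those plants ordinarily receive 0.5 mM KNO3. A nitrate-free control, however familiar in nodulation work, would measure a different contrast, and withdrawing nitrate for just the final two days would introduce a second treatment.

One could object that 0.5 mM already affects leghemoglobin expression. That concentration generally supports good nodulation, and any effect it does have belongs in the requested baseline. Likewise, uptake between waterings may lower nitrate in the vermiculite below the nominal concentration, but this also happens in production, so the usual feeding schedule is appropriate.

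Potassium balancing is the one real departure from routine. Matching 10 mM KNO3 requires an additional 9.5 mM KCl in the comparison feed. That modest chloride exposure over two days is unlikely to rival the nitrate response, and it approximately matches the added osmotic load. Supplying it from inoculation would needlessly give the groups different histories.

The remaining links look sound. Gene-specific assays keep the three similar transcripts from being merged, stable references protect the normalization, and a common harvest removes age and time-of-day differences. Lots may differ in baseline expression, but comparing each with its own six plants accommodates that. Six plants limit the resolution of small differences between lots without changing which control is correct.

Specify Broughton and Dilworth solution with 0.5 mM KNO3 continuously from inoculation to harvest for each lot's comparison plants. Include the planned potassium balance, 9.5 mM KCl, only during the final two days, when treated plants receive 10 mM KNO3. I am confident that this is the right baseline for the company's question.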